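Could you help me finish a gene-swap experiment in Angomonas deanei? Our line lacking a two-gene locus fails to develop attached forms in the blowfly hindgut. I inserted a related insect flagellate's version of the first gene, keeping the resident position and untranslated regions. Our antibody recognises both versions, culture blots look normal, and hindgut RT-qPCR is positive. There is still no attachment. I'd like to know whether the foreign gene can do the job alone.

The usual move is to accept the blot and RNA and declare the gene insufficient, but both can look fine while protein is undetectable inside the fly. Evidence for this is narrow, so test your own line. Immunostain hindgut cells alongside an intact-locus add-back, using hindgut deletion cells for background and matching stages by morphology. If the locus rescues and your protein's timing, location and level are comparable, the foreign gene alone is insufficient. If protein is missing, report sufficiency as unresolved. In cells that never reach the expressing stage, its absence might either produce or reflect the block.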